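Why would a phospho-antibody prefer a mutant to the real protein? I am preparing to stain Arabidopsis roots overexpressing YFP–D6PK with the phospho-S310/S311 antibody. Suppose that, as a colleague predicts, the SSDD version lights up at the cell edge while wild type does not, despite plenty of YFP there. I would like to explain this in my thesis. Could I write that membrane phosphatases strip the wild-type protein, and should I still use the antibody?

Your colleague is right about the pattern, but the phosphatase explanation is unproven and should not be written as fact.

The antibody needs phosphate or aspartate at those positions, so it need not match YFP. On blots it binds SSDD and phosphorylated wild type, loses much of the wild-type signal after λ-phosphatase, and ignores SSAA. In roots, wild type is unstained at the plasma membrane but stains internally after brefeldin A.

The likely reason that SSDD stains at the membrane is that its epitope is permanent. Wild type may be phosphorylated only briefly inside the cell, with the drug trapping that pool, which would fit the poorer internalization of SSAA. However, the phosphorylation could also arise during treatment.

In your thesis, state the staining pattern firmly and offer the mechanism as a hypothesis. At the bench, apply 10 µM brefeldin A for 30 minutes, with mock-treated wild type and treated d6pk d6pkl1 d6pkl2 alongside. If your blots show phosphate dependence and only treated wild type gains internal staining that tracks YFP, use the antibody.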